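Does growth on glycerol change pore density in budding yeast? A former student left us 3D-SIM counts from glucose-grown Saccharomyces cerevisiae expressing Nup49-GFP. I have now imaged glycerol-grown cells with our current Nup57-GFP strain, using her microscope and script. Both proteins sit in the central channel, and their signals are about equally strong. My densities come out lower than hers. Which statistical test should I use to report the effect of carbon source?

Best answer: The usual move is to pool the nuclei and run a t-test, but that cannot separate carbon source from tag or imaging session. Different nucleoporins can give consistently different counts, even when they are equally bright binding partners.

Grow your Nup57-GFP strain in both media and image the cultures together, choosing the same cell cycle stage. Keep the detection settings constant, and take density as spot count over convex hull area. Divide every glycerol value by that session's glucose mean. Repeat with fresh cultures, then do your statistics on the replicate ratios. Before claiming pore loss, check background-subtracted fluorescence per area in the unreconstructed images, since an unchanged signal with fewer spots may mean clustering.

To connect your work to hers, establish a Nup57-GFP baseline in glucose over independent replicates, with her strain alongside. The evidence for marker offsets is limited to fission yeast and one pipeline, so this also shows how much they matter in your species. For confirmation, run both media with Nup49-GFP and see whether the glycerol-to-glucose ratios agree.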